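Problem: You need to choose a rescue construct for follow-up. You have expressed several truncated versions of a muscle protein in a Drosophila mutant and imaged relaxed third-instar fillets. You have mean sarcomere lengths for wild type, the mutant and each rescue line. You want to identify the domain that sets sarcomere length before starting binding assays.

Possible trap: Choosing the line nearest wild type may select a domain that merely restores growth. Sarcomeres lengthen with body size within an instar. At worst, proportional scaling would turn a 10% size gap into about 0.85 µm, while real effects may be only 1–1.5 µm.

Remedy: Score rescue at comparable fibre lengths.

1. Drop Tubby carriers, including TM6B siblings, whose sarcomeres are shortened by the marker.
2. Remeasure a single muscle, such as VL3, in consistently pinned fillets, adding its end-to-end length.
3. Graph the two lengths for each line. Findings differ between laboratories, so verify the trend locally.
4. Before rescoring, choose an interval all lines share, such as 400–500 µm. Average qualifying fibres by animal and list exclusions. Collect more larvae if overlap is poor.
5. Confirm balance and fit `sarcomere_length ~ genotype + fibre_length + batch`, also testing for unequal slopes.

Interpretation: If the mutation itself shortens fibres, matching can conceal rescue, so present both analyses alongside body mass. Check crawling and myosin staining before assigning a domain, because reduced contraction can lengthen sarcomeres and A-bands can change too.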